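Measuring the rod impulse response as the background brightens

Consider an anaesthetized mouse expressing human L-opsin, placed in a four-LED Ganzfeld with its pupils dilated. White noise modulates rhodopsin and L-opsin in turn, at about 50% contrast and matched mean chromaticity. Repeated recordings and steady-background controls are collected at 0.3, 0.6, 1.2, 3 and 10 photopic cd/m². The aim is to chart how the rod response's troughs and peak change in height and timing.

One might expect a single waveform that grows smaller and faster. It does shrink at first, but at approximately 2.5 to 10 cd/m² it can give way to an inverted cone-like response, little smaller than that evoked through L-opsin. Searching for a trough followed by a peak still returns numbers, but the supposed N1 is an overturned P1.

Classification therefore precedes measurement. Obtain impulse responses by cross-correlation with pigment excitation, and set aside any that are indistinguishable from noise. Using signed correlation, ask whether each remaining rhodopsin trace resembles the dimmest rod trace or the negative of the equally bright L-opsin trace.

Only the first class contributes to rod amplitude and latency curves. Its N1 and N2 are measured from the mean of the opening 6 ms, its P1 from N1, and its latencies from zero lag. The second class belongs in a separate figure, with its polarity preserved.

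The cause of the reversal is unsettled, and experience differs among laboratories. Inspect repeated traces at every level to determine whether, and at what luminance, it occurs in your preparation.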